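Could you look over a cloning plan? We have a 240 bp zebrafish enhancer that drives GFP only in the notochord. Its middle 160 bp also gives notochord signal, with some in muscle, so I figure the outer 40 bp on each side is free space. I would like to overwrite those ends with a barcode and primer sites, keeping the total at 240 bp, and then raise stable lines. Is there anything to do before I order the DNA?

Test the overwritten version before raising fish. A core that works with its flanks deleted can go silent when they are replaced, because spacing and junctions differ. Your muscle signal already suggests that the ends affect regulation.

Order left, right and double replacements at constant length, plus the matching deletions. Inject them alongside the intact enhancer with a transgenesis marker, scoring notochord and muscle separately. Check any disagreement with a second replacement sequence. How often this happens is unknown, so until you have your answer, keep all 240 bp native.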